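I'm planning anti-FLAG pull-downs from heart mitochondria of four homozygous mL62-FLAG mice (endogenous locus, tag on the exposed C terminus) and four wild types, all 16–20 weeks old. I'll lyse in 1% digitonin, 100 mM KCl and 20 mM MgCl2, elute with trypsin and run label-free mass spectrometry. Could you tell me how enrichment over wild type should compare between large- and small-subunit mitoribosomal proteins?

I start from where the bait sits. mL62, also called ICT1, is an integral protein of the large 39S subunit, in the central protuberance region. In homozygotes every copy carries the tag, so an exposed FLAG should capture free large subunits, complete 55S ribosomes and any assembly intermediates that already contain mL62. Small-subunit proteins come along essentially only when the 28S subunit is joined to a tagged 39S.

My main question is whether that joint survives. Losing the small subunit altogether would take extensive dissociation, as I would expect with EDTA, very low magnesium or high salt. Here, 20 mM magnesium with 100 mM KCl favours association, and digitonin is mild. Provided the washes keep similar magnesium and salt, I expect a substantial share of monosomes to survive. Trypsin then releases peptides from both subunits, so elution should introduce little bias between them.

I also wonder whether the wild-type denominator could distort the comparison. Many mitoribosomal proteins may be barely detected in those controls, making individual fold changes sensitive to background binding and imputation. That could reorder single proteins, but with about 50 large-subunit and 30 small-subunit proteins, it is unlikely to reverse the group trend. I would compare group medians and check them against the intensities in the tagged samples.

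I therefore expect both sets to be clearly enriched over wild type, with large-subunit proteins, including mL62, enriched more strongly and small-subunit proteins forming a lower, probably overlapping group. As a rough illustration, if a quarter to a half of the captured large subunits carry a small subunit and backgrounds are similar, the gap would be two- to fourfold, or one to two log2 units. Such a gap is the normal consequence of tagging the large subunit and would not imply a small-subunit deficiency.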